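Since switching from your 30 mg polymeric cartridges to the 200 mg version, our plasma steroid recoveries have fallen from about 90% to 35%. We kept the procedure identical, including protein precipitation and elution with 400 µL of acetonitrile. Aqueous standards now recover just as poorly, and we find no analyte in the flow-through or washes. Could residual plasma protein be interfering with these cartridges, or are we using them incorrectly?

Your elution volume is almost certainly too small for the larger cartridge. Protein isn't the cause, because aqueous standards fare just as badly, and the clean flow-through and washes suggest the steroids are still on the sorbent. With nearly seven times as much packing, 400 µL does little more than wet the bed. The equivalent volume is about 2.7 mL.

Elute with two 1.5 mL portions of acetonitrile, letting the first soak for a minute and keeping the flow near 1 mL per minute. Scale conditioning, equilibration and washing to about 3 mL each, and dry the bed under vacuum for about five minutes before eluting, since retained water weakens the solvent. Evaporate and reconstitute in your usual final volume to preserve sensitivity.

To confirm, load a standard, elute with your usual 400 µL, then collect four 1 mL fractions separately. The missing steroid should appear in those, showing you how much solvent you need. If it trails into the last fraction, try 1:1 acetonitrile and methanol, or add 10 to 20% isopropanol. If you kept the used cartridges, eluting one again is an even quicker check.

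Unless you need the extra capacity, I'd return to 30 mg. That is usually ample for a few hundred microliters of plasma, and saves solvent and drying time.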